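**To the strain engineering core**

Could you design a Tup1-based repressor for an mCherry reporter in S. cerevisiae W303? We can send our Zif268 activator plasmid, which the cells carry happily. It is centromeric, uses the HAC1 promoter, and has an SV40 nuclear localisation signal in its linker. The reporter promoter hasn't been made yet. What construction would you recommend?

**Reply**

Nuclear entry is the usual concern, but your linker already provides for it.

We're more wary of reusing a binder with a short recognition site for a new activity. Such binders also settle on host genes, where unintended silencing can cost far more than unintended activation. Zif268 needs only nine bases, and would probably bring Tup1 to something that the cells can't do without, leaving us no strain to send you.

Although your activator is tolerated, Zif268 joined to Tup1 or the Sin3 C-terminus can give no pickable colonies in over a week, even from a vector like yours. Both domains are compatible with normal growth on TetR. We would keep your backbone, promoter and linker, and make TetR–linker–Tup1, choosing Tup1 as you suggest because Sin3 represses much less. The reporter will get a TEF1 promoter with four tet operators. Allow two or three days for colonies, and compare fluorescence with the same reporter lacking repressor.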